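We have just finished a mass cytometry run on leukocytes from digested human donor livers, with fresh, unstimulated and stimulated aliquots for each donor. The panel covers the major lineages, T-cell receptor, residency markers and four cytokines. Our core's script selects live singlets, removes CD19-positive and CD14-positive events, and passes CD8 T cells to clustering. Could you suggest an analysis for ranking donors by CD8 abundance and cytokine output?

The standard cleanup removes CD14-positive events as monocytes, but in liver it also removes real CD8 T cells that seem to have acquired myeloid CD14. These potent cytokine producers range from a small minority to almost half of CD8 cells, so losing them could reorder your donors.

Return to the unfiltered files. Select singlets strictly by DNA signal, event length and Gaussian parameters, then live, CD45-positive, CD19-negative, CD3-positive, CD8-positive cells. Keep CD14 as a descriptive marker, ideally thresholded against a metal-minus-one control. Do not filter on HLA-DR or CD36 instead.

Without scatter, doublets need extra care. Confirm that both subsets have similar DNA, CD45 and T-cell receptor signals, and image spare cells if possible.

Take the CD14-positive fraction, f, from each fresh aliquot. With p and q as the cytokine-positive proportions in the positive and negative subsets, rank responses by fp + (1 − f)q, and abundance by the whole CD8 gate. Show both subsets and unstimulated values.

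Reports of this population's size conflict, so let your own f values establish how much the filter mattered.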